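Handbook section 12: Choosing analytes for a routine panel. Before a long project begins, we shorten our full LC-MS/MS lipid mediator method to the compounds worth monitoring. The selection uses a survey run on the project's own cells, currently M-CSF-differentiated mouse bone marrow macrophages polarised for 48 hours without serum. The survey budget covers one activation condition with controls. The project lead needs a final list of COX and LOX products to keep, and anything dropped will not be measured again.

These are polarised mouse marrow-derived cells, in which the familiar A23187 pulse (2.5 µM, 15 minutes) can release relatively little. A panel chosen that way may permanently omit mediators the cells can make. Base the survey on Staphylococcus aureus-conditioned medium.

1. Reserve one lot of ready-made, 0.22 µm-filtered conditioned medium and matching uninoculated broth, because potency can differ between lots.
2. Survey each sex the project will use separately. Female cells may produce around three to five times more, so a female-only list could transfer poorly to males.
3. Change six-well cultures into 1.5 mL PBS with 1 mM calcium chloride per well, which supports calcium-dependent enzymes.
4. Add 15 µL conditioned medium (1% v/v) for 3 hours at 37 °C. This step largely determines the list, because it generally brings out substantially more COX and 5-, 12- and 15-LOX products than brief ionophore.
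5. Include 1% broth wells for every phenotype and a stimulus blank without cells. These identify basal release and reagent signals.
6. Collect supernatants in 3 mL ice-cold methanol with deuterated standards to stop reactions and track recovery. Precipitate protein at −20 °C for over 2 hours, centrifuge, acidify, extract on C18 and run the full method.
7. Assess viability, normalise to protein and divide stimulated by broth values for each class. This check is required because the supporting evidence is slim and laboratories report differing outcomes. If induction is poor or cells are lost, titrate dose and time before deleting anything.
8. Keep analytes that are reliably quantifiable above the blank in any phenotype. Judge 12/15-LOX products by their measured signals, since IL-4 does not guarantee expression of those enzymes.
9. Decide on platelet-activating factor separately. Neither stimulus can be relied on to raise it in these cells, so its absence here does not settle the matter.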